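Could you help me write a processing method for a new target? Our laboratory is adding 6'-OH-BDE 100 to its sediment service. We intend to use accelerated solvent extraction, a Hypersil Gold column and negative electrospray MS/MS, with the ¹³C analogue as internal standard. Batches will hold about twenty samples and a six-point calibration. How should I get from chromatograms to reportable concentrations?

Build the method around two peaks. In this workflow, native and labeled 6'-OH-BDE 100 each give a second, slightly earlier peak, so integrating only the expected one omits signal associated with both. The evidence comes from one laboratory, where bench experience also indicates that accelerated solvent extraction enhances it.

1. Add the label before extraction, and acquire quantification and confirmation transitions.
2. Locate both peaks in each injection's labeled channel, since matrix can shift retention.
3. Calculate R = (native parent + native earlier)/(labeled parent + labeled earlier).
4. Process all six calibrators identically, read the amounts from that curve, and divide by dry mass.
5. Mark detections resting on the earlier peak alone as tentative, because an unrelated isomer can appear there.

Summing is workable, though it assumes similar detector responses and has not been proven better than parent-only integration. Even with it, expect relative recovery of about half. Include a blank sediment spiked with native compound and label in each batch, and report its recovery beside the concentrations from summed areas.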